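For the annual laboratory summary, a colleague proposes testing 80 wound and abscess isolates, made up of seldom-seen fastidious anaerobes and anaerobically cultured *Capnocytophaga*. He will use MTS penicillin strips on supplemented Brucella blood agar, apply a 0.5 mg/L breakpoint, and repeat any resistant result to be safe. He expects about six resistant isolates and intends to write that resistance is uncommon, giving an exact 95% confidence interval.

The extra checking is aimed at the wrong isolates. For a collection like this, strips fail to flag about half of the penicillin resistance seen with agar dilution. Repeating six resistant results says nothing about the 74 apparently susceptible isolates, where any missed resistance would be. The exact interval offers no protection either, as it accounts only for sampling.

He should retest all the strip-susceptible isolates by agar dilution, which is laborious for daily work but manageable for a survey. The plates should contain twofold penicillin dilutions bracketing 0.5 mg/L in Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. He should spot roughly 100,000 colony-forming units, include reference strains, and read after 48 hours anaerobically at 35 °C, allowing 96 hours if drug-free growth is poor. The breakpoint stays the same.

Any earlier draft should label the strip figure as a probable underestimate, without scaling it up. The final summary should give the rate after retesting and name the method, and the word "uncommon" should stay out until that rate supports it.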